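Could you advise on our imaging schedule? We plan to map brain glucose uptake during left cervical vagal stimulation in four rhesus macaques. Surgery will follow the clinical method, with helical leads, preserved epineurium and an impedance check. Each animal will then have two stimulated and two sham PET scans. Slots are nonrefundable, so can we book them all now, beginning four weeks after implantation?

Your schedule commits every later measurement to one unverified assumption, that the device surrounds only its named target. When another structure travels in the same wrapping, it can be stimulated in every active session and in no sham session. Its effects then survive subtraction and look reassuringly reproducible.

In a rhesus neck, that structure is the sympathetic trunk. It commonly runs against the vagus and is fused with it in a sizeable minority. A cuff containing both can raise heart rate instead of lowering it, though observations are few. I can't say which brain regions would be affected, but you could publish a mixed autonomic response as a vagal map, and impedance would give no warning.

Make each booking conditional on an implant that has passed a physiological test. Have the surgeon trace the trunk along about 3 cm under magnification and separate it before placing any coil. If the nerves are merged, that means delicately opening their shared epineurium while sparing the fascicles.

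Before closure, use propofol, allow spontaneous breathing and deliver 30-second trains at 30 Hz, increasing from 0.2 mA. Expect respiratory rate to drop by more than 20%, usually around 1 mA, with hardly any cardiac change. If the heart speeds up, look for captured sympathetic tissue, reseat and repeat. Book that animal's scans once the trunk is visibly excluded and breathing slows without tachycardia.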